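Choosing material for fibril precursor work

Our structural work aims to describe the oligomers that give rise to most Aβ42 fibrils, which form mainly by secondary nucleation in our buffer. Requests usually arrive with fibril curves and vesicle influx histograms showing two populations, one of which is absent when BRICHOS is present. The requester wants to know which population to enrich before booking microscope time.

1. Do not choose by BRICHOS sensitivity. It can silence primary oligomers while leaving some secondary ones detectable.
2. Follow each population separately, because rising well ahead of fibril mass suggests primary origin.
3. Bypass the lag with about 2% seeds, which favours secondary products.
4. Try an unrelated secondary-nucleation inhibitor, which should deplete those same products.
5. Treat preformed aggregates with BRICHOS to expose neutralisation.
6. Enrich the population that steps 2 to 4 agree is secondary, since a primary one probably supplies few fibrils. If they disagree, postpone booking.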